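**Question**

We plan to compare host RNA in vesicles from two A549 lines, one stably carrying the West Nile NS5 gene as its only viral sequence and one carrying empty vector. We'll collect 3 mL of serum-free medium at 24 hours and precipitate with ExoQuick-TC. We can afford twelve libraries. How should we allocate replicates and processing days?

**Best answer**

Bovine RNA is the customary objection, but you're collecting without serum.

Your design does resemble one in which a pellet's entire contents get attributed to vesicles. That misleads when a second kind of particle comes down too. In West Nile-infected cultures, virions add genomes and possibly host RNA to one group, which is why such medium is heated to 56°C with RNase A before precipitation.

That problem requires virions. NS5 is a nonstructural protein, and with no capsid, envelope proteins or genome, your cells cannot make any.

Precipitate as usual, and spend the libraries on six independent cultures per line. Run three processing days with two cultures of each line per day, matching cell density and collection time. Randomise extraction order, sequence all twelve together and include processing day as a blocking factor in the analysis.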